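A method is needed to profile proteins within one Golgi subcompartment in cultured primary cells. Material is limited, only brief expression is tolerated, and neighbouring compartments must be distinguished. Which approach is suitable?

I would use TurboID fused to a resident of that subcompartment, delivered as mRNA, and quantify it against the same enzyme in the neighbouring compartments. TurboID copes with low expression, and the comparison supplies the resolution, since any single Golgi bait labels proteins passing through.

For the lumen, use the targeting region of MAN1A1 or MGAT1 for the earlier cisternae, and B4GALT1 or ST6GAL1 for trans. For the cytosolic face, use golgins. Express for 8 to 16 hours, label with 50 to 500 µM biotin for 10 to 15 minutes, and stop with ice-cold washes. Include untransfected cells and an ER reference, because newly made luminal bait also labels on its way through the ER.

Before committing material, image bait and biotin against cis and trans markers, and choose the lowest mRNA dose that works. Nocodazole-induced ministacks make the cisternae easier to distinguish for this check.

Aim for 100 to 200 µg of lysate per sample in three or four replicates, matched by donor. Capture on 10 to 15 µl of magnetic streptavidin beads, digest on-bead, and quantify by DIA or TMT. Expect graded enrichment between neighbours.

APEX2 is better if cargo movement blurs the profiles and your cells tolerate a minute of peroxide. If expression proves impossible, use antibody-guided HRP labelling in fixed cells. With either peroxidase, excess radicals may put the strongest signal outside your compartment, so repeat the imaging and, if needed, lower the biotin-phenol or shorten the reaction until biotin matches the bait.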